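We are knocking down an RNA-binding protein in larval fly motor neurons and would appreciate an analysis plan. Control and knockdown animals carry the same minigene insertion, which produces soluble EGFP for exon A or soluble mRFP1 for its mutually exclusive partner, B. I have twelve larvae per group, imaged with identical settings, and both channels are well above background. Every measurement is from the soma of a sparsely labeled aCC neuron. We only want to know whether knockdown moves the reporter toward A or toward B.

Most people would compare red/green between the groups directly, and that is the right approach here. Location becomes a concern when terminal measurements are pooled with or compared against somatic ones, because terminals can show a stronger preference for the dominant exon. All your values come from the cell body of one identified neuron, so no compartment difference separates your groups. A constant difference in how well red and green are detected also cancels in the fold change.

Outline each soma with the genotype hidden, subtract local background from both channels, and exclude saturated pixels and mRFP1 aggregates by the same rule throughout. Calculate log2(red/green) for each cell and average within each larva, giving twelve values per group.

Compare those values with a two-sided Welch's t test. Report the knockdown mean minus the control mean, with its confidence interval. A positive difference means the reporter moved toward B, and a negative one means it moved toward A. Raising 2 to that difference gives the fold change. Your existing images are enough to answer the question.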